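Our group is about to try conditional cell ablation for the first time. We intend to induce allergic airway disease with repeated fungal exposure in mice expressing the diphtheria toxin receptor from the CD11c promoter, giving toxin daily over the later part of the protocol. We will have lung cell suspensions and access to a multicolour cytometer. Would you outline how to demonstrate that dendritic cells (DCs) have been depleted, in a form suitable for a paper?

Build the figure around separate counts of three DC populations. With daily CD11c-directed depletion in fungal allergic lung, XCR1+ cDC1s and Mgl2+ cDC2s decline while CD64+ inflammatory DCs exceed control levels. Total MHCII+CD11c+ and CD11b+ DC counts consequently fail to fall despite active toxin. This is established for Cd11c.DOG mice exposed to Aspergillus fumigatus, at day 12 after six daily doses of 8 ng/g, which is a working regimen. If your line differs, the plan below will show whether it behaves likewise.

**Set up the controls.** Give wild-type mice the same fungal exposures and toxin injections, so that the groups differ only in the receptor.

**Stain for subsets.** Combine MHCII and CD11c with XCR1, CD11b, Mgl2 (CD301b) and CD64. This is the essential step, since no later analysis can recover markers you left out. You can add CD26 to distinguish cDC2s from the CD26-low inflammatory cells.

**Gate out macrophages specifically.** Use MerTK and Siglec-F. A blanket CD64 exclusion also removes the DCs whose increase you need to show.

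**Present the whole picture.** Plot each subset as cells per lung and as a proportion, with the broad totals alongside.

**Demonstrate toxin activity.** Show that cDC1s, plasmacytoid DCs and alveolar macrophages are lost. Interstitial macrophages are expected to stay.

**Limit the claims.** The origin of the additional CD64+ DCs is unknown, and some could be cDC2s with altered markers, so describe Mgl2+ cells as reduced without asserting that all were killed. Because several populations change at once, do not assign effects on disease to one subset.

**Decide from the subsets.** When cDC1s and alveolar macrophages survive, investigate the toxin, dosing and genotype before continuing. When totals and subsets decline together and CD64+ DCs do not increase, report an unmasked depletion. When conventional subsets decline and CD64+ DCs increase, state that the toxin worked, report both findings and proceed with the study.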